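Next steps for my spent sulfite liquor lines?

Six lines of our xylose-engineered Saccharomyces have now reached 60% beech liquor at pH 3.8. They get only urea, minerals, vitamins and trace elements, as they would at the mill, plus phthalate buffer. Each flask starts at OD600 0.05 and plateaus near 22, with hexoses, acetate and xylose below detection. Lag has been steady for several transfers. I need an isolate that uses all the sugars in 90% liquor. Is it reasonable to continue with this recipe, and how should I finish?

Best answer: The xylose is already gone when your flasks plateau, and that tells you the recipe is adequate for continuing.

Evolution in mill medium goes wrong when poorly nourished cultures stop at low density with xylose still in the broth. Because xylose comes after hexoses and acetate, such lines can gain tolerance without ever being selected to consume it. The remedy then is to grow most lines with yeast extract. Yours pass through the xylose phase every time, so there is nothing for enrichment to fix. Finish in the ordinary way.

1. Leave all six lines on their present supplements, including the vitamins. A vitamin-free version would need its own test.
2. Keep the buffer at 50 mM potassium hydrogen phthalate, because removing acetate pushes the pH upward and eases the stress.
3. Freeze a sample of each line. As lag and final density have settled, move up now, for example to 70% liquor. You need no added xylose at this strength.
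4. Continue inoculating at OD600 0.05. Larger inocula can get through the inhibitors by sheer numbers.
5. Passage when growth levels off, and keep measuring the sugars at that point.
6. Raise the concentration again each time improvement ceases, until you reach about 90%.
7. Plate every line and grow several colonies from each in 90% liquor with the mill supplements. Judge them first on leftover xylose and final biomass, and use lag to separate close candidates. Do this in real liquor, since growth on xylose in clean medium does not establish that they will use it under stress.
8. If you later install a production pathway, measure tolerance again, as the lag may lengthen.

Your routine sugar measurements will show whether anything changes in stronger liquor. On the data you have, go ahead as planned.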